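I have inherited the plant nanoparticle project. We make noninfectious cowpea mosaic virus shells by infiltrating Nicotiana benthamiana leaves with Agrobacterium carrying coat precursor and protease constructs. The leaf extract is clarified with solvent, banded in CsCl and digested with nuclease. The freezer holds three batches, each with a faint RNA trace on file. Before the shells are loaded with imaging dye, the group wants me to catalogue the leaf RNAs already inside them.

Sequencing those batches would tell me what survives purification. That could include RNA sheltered in cytoplasmic or chloroplast complexes, which might easily outweigh the contents of almost empty shells. I need to see what leaves yield when they make no shells.

I will grow three fresh pairs of batches, infiltrating one of each pair with empty-vector Agrobacterium, and harvest equal leaf masses. The essential move is to align the spun tubes and draw the control from exactly the depth of the shell band, visible material or not. Whole-leaf RNA cannot tell me what settles there.

Both fractions will get identical dialysis, digestion, extraction and sequencing. For each transcript I want shell counts per million over control counts per million, tested in edgeR, with eightfold enrichment and adjusted p below 0.01 as initial cutoffs. I will also log yields and run RT-qPCR on equal volumes to compare actual amounts.

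I don't know how large this background is in plants, so the controls must tell me. Anything that passes stays a candidate until I test whether opening the shells exposes it to nuclease, with the control treated alike.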